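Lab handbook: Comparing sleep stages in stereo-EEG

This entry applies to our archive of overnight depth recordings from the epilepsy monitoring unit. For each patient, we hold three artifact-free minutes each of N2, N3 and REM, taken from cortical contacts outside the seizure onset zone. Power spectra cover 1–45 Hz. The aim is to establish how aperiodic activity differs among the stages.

Depth spectra usually bend within 1–45 Hz, and that bend moves with stage.

1. Fit log10 P(f) = b − log10(k + f^χ) plus peaks, because a straight line confuses bend position with steepness.
2. Make knee frequency, k^(1/χ), the primary outcome, because it drops markedly in N3.
3. Expect similar χ in all three stages, because neither broadband nor 30–45 Hz slope rankings apply to it.
4. Check that similarity against an equivalence margin chosen beforehand, because the supporting evidence is still preliminary.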